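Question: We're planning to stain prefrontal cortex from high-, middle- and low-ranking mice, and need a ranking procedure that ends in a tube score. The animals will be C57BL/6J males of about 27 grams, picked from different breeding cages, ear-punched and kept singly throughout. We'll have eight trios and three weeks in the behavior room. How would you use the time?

Best answer: Notice that nothing in the daily life of these trios decides who defers to whom. Any scoring system will put individuals in order, whether or not an order exists, and very short confrontations are probably too thin to bring one into being. Go straight to the tube and your males may still be overturning yesterday's results a week later. Once the brains are fixed, you can't find out whether "high" meant anything.

I would spend the first five to seven days letting each male occupy his cage. Then give the hierarchy a chance to form through six resident-intruder encounters per trio, one for every host and visitor combination, lasting 30 to 60 minutes each. Film under dim red light and divide each animal's defensive time by the pair's total. It is this proportion, rather than aggression or weight, that tends to track rank, with the most defensive lowest.

Use at least seven remaining days for tube tournaments, with two round robins in opposite orders. Experience elsewhere is uneven, so confirm that your rankings are steadier than random ones, and take tissue only from trios unchanged over four round robins.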